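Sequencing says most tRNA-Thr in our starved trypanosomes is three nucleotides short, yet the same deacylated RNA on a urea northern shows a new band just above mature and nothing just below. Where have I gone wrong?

You have probably not gone wrong at all. The upper band is very likely the shortened tRNA. In starved Trypanosoma brucei, tRNA-Thr lacking CCA runs just above the intact form on 8% polyacrylamide, 7 M urea gels. The cause is uncertain, but tRNAs can keep some structure in urea, so losing CCA could change their conformation enough to outweigh three nucleotides of length.

To settle it, treat starved RNA with CCA-adding enzyme, CTP and ATP alongside a mock reaction. If the upper band moves down to the mature position, it is the trimmed tRNA. Alternatively, ligate an adapter using a splint that requires complete CCA, which should shift only the intact band. If that is inconclusive, excise both bands separately, dephosphorylate them, ligate a 3′ adapter and sequence the ends.

Also run fed, starved and refed samples side by side, since the trimmed band should vanish rapidly on refeeding. A mixed fed and starved lane reveals whether a salt or loading difference made you misidentify the mature band. Include transcripts with and without CCA as guides, remembering that they lack modifications. To test folding, heat samples in formamide and use 10% acrylamide, 7 M urea and 30 to 40% formamide at about 50 °C. A drop below mature points to folding, but no change does not exclude trimming.

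If these tests disagree with your reads, sequencing may overstate the short form. Check that the raw reads really join the adapter straight after the discriminator base, because trimming or mapping to genes without CCA can create exactly this deficit. If fed libraries show intact CCA through the same pipeline, that is unlikely. Library bias remains possible, since ends bearing a phosphate or cyclic phosphate will not ligate, so compare libraries with and without T4 polynucleotide kinase treatment.

In that case, the upper band could be a tailed, unprocessed or differently modified form that the library misses. Leader and trailer probes will test for precursor. Also make sure your main probe binds well away from the 3′ end, so that it detects trimmed molecules equally.

Once the end test, sequencing and time course agree, calculate the trimmed fraction as the upper band's signal divided by the sum of both bands, without expecting an exact match to read counts. For other tRNAs or gels, establish the band order afresh.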